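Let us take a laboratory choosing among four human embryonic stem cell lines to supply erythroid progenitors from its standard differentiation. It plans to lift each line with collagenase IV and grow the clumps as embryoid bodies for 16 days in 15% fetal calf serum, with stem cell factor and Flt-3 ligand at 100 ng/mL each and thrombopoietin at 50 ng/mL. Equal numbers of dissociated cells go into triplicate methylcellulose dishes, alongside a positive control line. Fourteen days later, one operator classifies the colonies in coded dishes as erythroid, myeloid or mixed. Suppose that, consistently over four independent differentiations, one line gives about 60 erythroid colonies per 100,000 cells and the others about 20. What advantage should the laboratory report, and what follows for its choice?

Sixty against twenty is a threefold difference, so I need to consider what could make that misleading for this decision.

My first thought is that the lines might mature at different speeds or respond differently to this serum and cytokine mixture, so day 16 could favour one. That would matter for a claim about intrinsic erythroid potential. Here, though, the laboratory wants the best performer in its standard differentiation, and suiting those conditions is a real advantage. Chance differences in clump size are also unlikely to favour the same line across four independent runs.

I also notice that plating equal numbers measures progenitor frequency, while supply depends on total cell recovery too. The leading line would have to produce only a third as many viable cells per starting culture to lose its advantage. Nothing here suggests such a deficit, and the cell counts already taken at dissociation will show it.

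I would report about threefold more erythroid colony-forming cells per cell plated, 60 versus 20 per 100,000, from day 16 embryoid bodies under this protocol. The laboratory should choose that line.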